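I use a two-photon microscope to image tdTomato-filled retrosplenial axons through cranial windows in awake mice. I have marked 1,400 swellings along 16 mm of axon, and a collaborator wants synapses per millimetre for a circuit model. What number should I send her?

Your tdTomato reports volume: swellings may lack synapses, and smooth stretches may bear them. Send 87.5 per millimetre as raw varicosity density. Converting it to bouton density means multiplying by p / s, where p is the synaptic fraction of swellings and s is the fraction of presynaptic sites you detect. Attach explicitly assumed bounds: p = 0.5–1 and s = 0.7–1 give about 44–125 per millimetre. Fixed-tissue calibrations vary between labs and may not transfer to live imaging. If that spread changes her predictions, measure both fractions on your axons by correlated electron microscopy.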